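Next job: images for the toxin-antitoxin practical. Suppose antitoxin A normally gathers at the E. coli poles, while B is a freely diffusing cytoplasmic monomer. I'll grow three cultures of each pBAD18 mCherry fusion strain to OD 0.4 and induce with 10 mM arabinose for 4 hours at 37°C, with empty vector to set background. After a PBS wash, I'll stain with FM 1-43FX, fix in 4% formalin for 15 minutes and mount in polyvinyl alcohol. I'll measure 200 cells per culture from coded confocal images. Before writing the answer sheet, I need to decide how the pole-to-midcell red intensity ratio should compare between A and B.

The red signal begins with translation, which should mostly yield intact fusion. An internal start near the beginning of mCherry, or cleavage of the linker, can also yield free fluorescent protein. This would spread through the cytoplasm, leaving B's pattern unchanged and diluting A's contrast. As a rough illustration, if A has a true fourfold enrichment and free label doubles the midcell signal, the ratio becomes 2.5. Erasing the difference would require almost all the signal to be detached.

The fusion then accumulates for four hours under strong induction. Aggregates tend to collect at the poles, so clumping could make B resemble A. However, mCherry is a soluble, largely monomeric tag, and B supplies no oligomeric scaffold to encourage clustering. Occasional foci are plausible, but a shift large enough to match a truly polar protein is unlikely.

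Washing retains cytoplasmic protein, formalin crosslinks it approximately in place, and mCherry remains fluorescent after mounting. At imaging, some FM 1-43FX emission could enter the red channel, but it affects both strains similarly, and sequential excitation with the stained empty-vector background should leave little contribution.

The answer sheet should say that A has the higher pole-to-midcell ratio. A should be above one, with bright poles over some diffuse signal, while B should be near one or slightly below, because the rounded tips contain less cytoplasm. The ordering is predictable, although A's exact value will depend on expression level and how the polar regions are drawn.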